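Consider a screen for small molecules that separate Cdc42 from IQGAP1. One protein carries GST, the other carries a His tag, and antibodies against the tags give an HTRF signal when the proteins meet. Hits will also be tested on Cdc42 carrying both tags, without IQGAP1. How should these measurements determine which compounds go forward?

The customary rule rejects anything active without IQGAP1, but it loses some disruptors of the native complex. The dual-tagged signal depends on Cdc42, tags, antibodies and optics, so a fall cannot identify which was affected. Matched His-GST retains everything except Cdc42. A fall there therefore indicates interference, while no change argues against a general detection problem.

It follows that you should titrate against both controls, each at 100 nM, under identical conditions. Reject hits lowering His-GST at similar doses, keep those sparing it, and test those lowering only dual-tagged Cdc42 for direct, selective binding.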